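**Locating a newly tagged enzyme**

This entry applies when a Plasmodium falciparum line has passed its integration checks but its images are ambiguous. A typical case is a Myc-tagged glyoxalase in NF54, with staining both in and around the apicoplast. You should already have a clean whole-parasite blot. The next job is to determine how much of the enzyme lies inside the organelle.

People commonly sensitize parasites to saponin with just enough KAE609 to remove aldolase, or scale the dose from growth EC50. Either choice can strand other cytosolic proteins in the pellet, exaggerating the organellar share.

1. Start with synchronized 30–34 h trophozoites in normal-sodium medium, because rings and low-sodium-adapted parasites may stay sealed.
2. Qualify each saponin lot for drug-dependent aldolase release, because lots vary.
3. Run vehicle, 100 nM and **1 µM KAE609 for 2 h, and report the 1 µM result**. Cytosolic release can be partial at 100 nM and complete at 1 µM, with apicoplast and mitochondrial signals preserved.
4. Add saponin straight to 0.05% and wash twice in PBS to remove released protein.
5. Blot equal parasite equivalents in 2% SDS. Express Myc/EXP2 relative to vehicle to correct for recovery.
6. If aldolase survives, troubleshoot stage and saponin first, since extra drug may fix neither.
7. Confirm that a leaderless version leaves, a luminal marker stays and retention plateaus, because the recommended dose derives from just one enzyme.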